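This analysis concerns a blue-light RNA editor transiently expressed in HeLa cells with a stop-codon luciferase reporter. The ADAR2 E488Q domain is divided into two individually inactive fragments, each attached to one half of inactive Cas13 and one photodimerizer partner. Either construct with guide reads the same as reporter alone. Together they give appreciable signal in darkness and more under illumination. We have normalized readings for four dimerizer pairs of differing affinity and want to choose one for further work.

The analysis will compare the dimerizers directly, treating dark signal as unwanted association of the two constructs.

That interpretation would be unsafe if one construct carried an intact hyperactive deaminase. An overexpressed intact domain can edit a reporter without guide or partner, making the deaminase variant the first thing to change. Here the catalytic domain is itself divided, and neither construct raises the signal alone. Activity requires the fragments to meet, so association is the appropriate target.

1. Divide each reporter reading by its control luciferase reading, and verify that construct expression is comparable across pairs.
2. Calculate the light-to-dark ratio for each pair within each independent transfection, and report its mean and spread.
3. Exclude pairs whose illuminated signal is too weak for the intended application, and select the highest ratio among the rest.
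4. Confirm the selection by sequencing RT-PCR products from both lighting conditions, dividing the guanosine peak by the summed adenosine and guanosine peaks.

If all four pairs remain leaky, we will revisit the split sites, because the fragments may associate without help.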